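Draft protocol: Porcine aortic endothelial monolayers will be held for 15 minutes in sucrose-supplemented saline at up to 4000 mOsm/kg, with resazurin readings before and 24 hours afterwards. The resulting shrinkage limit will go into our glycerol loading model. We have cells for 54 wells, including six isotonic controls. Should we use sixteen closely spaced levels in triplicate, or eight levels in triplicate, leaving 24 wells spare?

Comments: Both layouts vary the stress through one additive only. Closer spacing then locates that additive's threshold more precisely, without revealing whether another would give the same answer. Here any injury specific to sucrose would be entered in the model as injury from volume loss, and could force more loading steps than shrinkage requires.

At the same nominal osmolality, endothelial monolayers can survive NaCl better than sucrose. Why is uncertain, and other groups' results vary, so it needs testing in these cells. Take the eight levels and spend the spare wells on salt.

1. Prepare sucrose and NaCl in the same saline at 500 to 4000 mOsm/kg, in steps of 500.
2. Allow for sucrose adding about m(1 + 0.095m) Osm/kg at molality m, and check both series by osmometry.
3. Expose them together, and normalise each well's final-to-initial signal to the controls.
4. If the curves diverge, remeasure the solutions and inspect for detachment.
5. Choose a limit below the decline of the more damaging series, and confirm it with the complete glycerol procedure.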